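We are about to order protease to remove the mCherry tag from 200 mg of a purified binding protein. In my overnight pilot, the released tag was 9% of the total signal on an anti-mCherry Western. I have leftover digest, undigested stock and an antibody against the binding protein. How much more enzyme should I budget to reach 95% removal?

Hold the order, because your pilot may already be half complete or better. Westerns can severely under-detect free mCherry relative to its fusion, although the evidence is too narrow to supply a standard correction. Reblot the digest with your binding-protein antibody and calculate released/(released + full-length). Then bypass transfer by running equal amounts of digest and stock on a Coomassie gel. The cleaved fraction is 1 − (full-length signal in digest/full-length signal in stock). If those estimates agree, use them to choose doses for another small digest, and buy according to that.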